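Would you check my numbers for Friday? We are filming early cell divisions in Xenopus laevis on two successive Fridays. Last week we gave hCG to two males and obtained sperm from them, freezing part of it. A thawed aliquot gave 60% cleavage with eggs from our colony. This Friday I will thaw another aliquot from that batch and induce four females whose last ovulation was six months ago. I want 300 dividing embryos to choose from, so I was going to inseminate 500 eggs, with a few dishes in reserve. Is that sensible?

Yes, go ahead with 300 / 0.60 = 500 eggs and your reserve. Sessions a week apart need an extra allowance when the same females ovulate for both. Egg numbers then hold up, but cleavage is best budgeted at about two-thirds of the first week's proportion, a cautious figure because the drop is less certain than the steady yield. Your females last ovulated six months ago, so they are fully rested. Your 60% already reflects thawed sperm and is the right starting estimate. Keep the clutches separate and score cleavage early.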